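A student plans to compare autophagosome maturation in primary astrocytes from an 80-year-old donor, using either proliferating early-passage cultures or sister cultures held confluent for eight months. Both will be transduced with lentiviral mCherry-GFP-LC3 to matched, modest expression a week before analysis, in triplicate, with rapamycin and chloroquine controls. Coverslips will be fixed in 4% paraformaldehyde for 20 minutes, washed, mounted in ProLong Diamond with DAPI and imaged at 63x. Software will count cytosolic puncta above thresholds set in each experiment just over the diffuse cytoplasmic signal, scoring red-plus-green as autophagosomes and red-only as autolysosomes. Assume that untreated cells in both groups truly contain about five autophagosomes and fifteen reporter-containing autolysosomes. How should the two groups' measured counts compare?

The eight-month cultures will probably show more red-plus-green puncta and fewer red-only puncta than the early-passage cultures, mimicking a maturation defect although the true counts are identical.

The reason is lipofuscin. Dividing cells dilute this undegradable material, whereas astrocytes held confluent for months accumulate it in their lysosomes. It survives fixation and fluoresces in both the green and red channels. With modest reporter expression and thresholds just above the diffuse signal, many granules will be counted. Those without reporter add false autophagosomes, and those within genuine autolysosomes turn red-only puncta into double positives.

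The early-passage cells should therefore read nearer to five autophagosomes and fifteen autolysosomes, while double positives could predominate in the long-term cultures, depending on their pigment load. Fixation also removes lysosomal acidity and can restore some GFP fluorescence, but that affects both groups.

Triplicates will simply reproduce the bias, and rapamycin and chloroquine can still shift counts in the expected directions without exposing it. The student should image untransduced cells from each group with identical settings and thresholds. Lipofuscin can then be separated by spectral unmixing, or suppressed with a quencher checked for its effect on the reporter. Simply discarding autofluorescent puncta would also discard real autolysosomes. Until that correction is made, a higher double-positive fraction in the long-term cultures cannot be read as impaired maturation.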